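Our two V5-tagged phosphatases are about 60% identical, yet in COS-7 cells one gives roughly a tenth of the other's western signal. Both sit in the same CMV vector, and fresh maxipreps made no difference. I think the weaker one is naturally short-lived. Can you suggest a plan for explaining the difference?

Bands like these reflect a coding sequence and its vector acting together. Upstream untranslated sequence may affect translation or mRNA stability differently for each insert, so even a tenfold gap could belong to the constructs.

Postpone half-life experiments. Subclone both phosphatases, retaining V5 and their Kozak sequences, into a plasmid with another 5′ untranslated region. Quantify all four constructs on one unsaturated blot, normalized to loading. Compare the weak-to-strong ratio between plasmids, since both proteins might rise. Pursue instability if the gap survives, and report construct dependence if it closes.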